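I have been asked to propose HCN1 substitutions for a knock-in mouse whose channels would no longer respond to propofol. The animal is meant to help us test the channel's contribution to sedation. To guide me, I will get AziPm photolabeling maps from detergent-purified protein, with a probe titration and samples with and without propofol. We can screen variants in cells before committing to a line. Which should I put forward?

Most people would begin by crossing out every adduct that propofol fails to suppress. If I did that, I might remove a region the mouse depends on before we ever screened it. Labeling of S6 in solubilized HCN1 survives a hundredfold excess of propofol without a clear drop, and yet other structural and mutational evidence points to a probable site beside it.

So I will make a ranked list. At the top go protected sites that label at low probe concentration and level off, unless the channel keeps its drug response without that domain. Below them go the reproducible unprotected adducts, marked unresolved. For each, I will ask whether structures or recordings independently support a pocket, looking one to two helical turns away as well.

I cannot assume the S6 adduct reports propofol binding, since AziPm may only be sticking nearby. The independent evidence is what earns that region a test. I will screen its pocket residues along with the protected leaders, and choose the mouse allele from the cell recordings.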